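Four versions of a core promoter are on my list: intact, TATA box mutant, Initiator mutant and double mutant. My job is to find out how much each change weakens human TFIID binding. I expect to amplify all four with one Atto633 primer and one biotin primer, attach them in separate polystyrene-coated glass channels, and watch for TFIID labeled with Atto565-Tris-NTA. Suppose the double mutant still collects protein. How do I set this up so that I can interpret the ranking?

Above all, I must get the Atto633 off before TFIID enters the channels. That dye appears to attract TFIID carrying Atto565-Tris-NTA, and all four of my constructs would have it. Visits to the dye could make a damaging mutation look mild. Subtracting counts from between the DNA spots won't rescue me, since that only handles the surface.

With the dye still there, I also couldn't interpret signal on the double mutant. It might be dye sticking, or TFIID might really bind the mutated DNA.

Could I just relabel the protein? The two labels may be sticking together, but it may equally be TFIID itself that sticks to Atto633. Taking away the DNA's dye covers both possibilities.

So the shared Atto633 primer gets an NdeI site, and I'll check that none of the four variants contains another. The biotin end will keep each promoter on the glass. In every channel I'll record positions, digest, flush, and then add TFIID. I'll rank the variants by their background-corrected binding at those positions, and I'm redesigning the primer today.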